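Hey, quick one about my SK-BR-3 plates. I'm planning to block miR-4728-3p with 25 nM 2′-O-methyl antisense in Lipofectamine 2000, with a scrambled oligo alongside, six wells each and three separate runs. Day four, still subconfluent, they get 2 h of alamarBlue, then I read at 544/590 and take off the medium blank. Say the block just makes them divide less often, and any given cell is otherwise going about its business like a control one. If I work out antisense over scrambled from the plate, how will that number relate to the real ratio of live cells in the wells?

We can write the blank-subtracted signal as the number of live cells multiplied by the resorufin each contributes in two hours. The assay suits dispersed mammalian cells with free access to dye, similar reducing activity per cell and plenty of substrate left at the end. Subconfluent SK-BR-3 cells are adherent and well exposed to the medium, even where they form loose clusters, so access is fine.

The first thing we might worry about is that alamarBlue measures metabolism. If the antisense changed cell size or reducing activity by 20%, our ratio would be off by the same factor. But your premise is that each cell otherwise behaves like a control, so that term cancels. The general burden of Lipofectamine and oligo is also shared with the scrambled wells. Slower division could shift the cell cycle distribution a little, but we have no reason here to expect a large change in average activity.

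Then we need the signal to stay proportional to cell number. If the fuller scrambled wells used up much of the resazurin, or reduced resorufin further to its nonfluorescent product, they would read too low and pull our ratio towards one. That mainly happens with dense cultures and long incubations. Two hours on subconfluent cells should normally be within the linear range, so any compression is likely to be small. Your 544/590 settings suit resorufin, and a medium blank containing the dye removes the background that would otherwise also pull the ratio towards one.

So antisense over scrambled should come out below one and approximately equal to the real ratio of live cells. If the antisense wells hold 70% as many cells, we should read about 0.7. That is the ratio of cell numbers on day four, reflecting the accumulated effect of slower division, so it should not be read as the ratio of division rates.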